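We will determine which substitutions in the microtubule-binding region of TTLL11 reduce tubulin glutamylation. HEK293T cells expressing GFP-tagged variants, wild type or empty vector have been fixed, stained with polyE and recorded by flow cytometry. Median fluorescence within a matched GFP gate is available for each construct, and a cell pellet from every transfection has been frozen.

Whole-cell fluorescence pools every polyE target, including an unidentified substrate that binding-defective TTLL11 still modifies. Neither gating nor control subtraction removes it, so cytometry may understate defects.

We will therefore blot the pellets, locate α- and β-tubulin with subunit-specific antibodies, and exclude that substrate's band between them. The primary outcome will be β polyE per total tubulin, corrected for empty vector and expressed relative to wild type at comparable expression. Because evidence for the intervening band is qualitative, we will verify its persistence with the binding mutant I594W.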